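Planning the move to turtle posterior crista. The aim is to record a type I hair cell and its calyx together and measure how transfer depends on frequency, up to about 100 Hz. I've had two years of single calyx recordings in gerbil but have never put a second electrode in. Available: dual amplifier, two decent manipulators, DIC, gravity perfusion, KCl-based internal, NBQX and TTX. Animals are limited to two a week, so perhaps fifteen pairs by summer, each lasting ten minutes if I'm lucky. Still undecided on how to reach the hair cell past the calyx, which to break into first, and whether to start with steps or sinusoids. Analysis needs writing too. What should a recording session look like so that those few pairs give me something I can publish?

Seal the calyx at its base, and reach the hair cell at its exposed apex, above the calyx neck. Position both pipettes first, then open the calyx, leaving the hair cell until last to limit rundown. Dye confirms the pairing.

In TTX, hold both near −70 mV. Spend one minute on steps, then four on hair cell sinusoids, ±10 mV around −50 mV at 2, 5, 10, 20, 50 and 100 Hz, repeating 10 Hz to track rundown. Repeat in 10 µM NBQX to isolate nonquantal transfer, timing your perfusion beforehand.

If the hair cell seal fails, your KCl pipette can eject potassium onto the calyx, mimicking transfer even in NBQX. Bracket each block with steps from −100 mV, keeping it only if the raw hair cell current shows membrane capacity transients and voltage-gated currents. Symmetric on/off calyx jumps, with a relaxation matching the calyx's own step response, suggest the artifact.

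Another trap is series resistance, because the hair cell's large resting conductance makes its voltage fall well short of the command. Write the analysis first, calculating gain and phase against corrected voltage, and record pipette crosstalk after withdrawing, since it mimics fast transmission.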